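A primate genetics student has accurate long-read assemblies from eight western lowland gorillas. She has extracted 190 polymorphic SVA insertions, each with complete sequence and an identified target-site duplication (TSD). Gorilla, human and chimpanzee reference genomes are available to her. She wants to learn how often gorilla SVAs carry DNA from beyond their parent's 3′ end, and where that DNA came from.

Question 1. Most people would first select extra segments of 30 bp or longer and demand a single genomic match. Why would this give too low a count?

Answer. Transduced DNA can be as short as roughly 9 bp, often consisting of the parent's TSD alone, so it fails the length test and cannot be placed genome-wide. Longer segments fail the uniqueness test when related insertions in the reference carry them too.

Question 2. What should she do instead?

Answer. She should work through five steps.

First, she aligns each insertion to its subfamily consensus and retains any non-SVA sequence before the downstream TSD, except poly(A) and isolated tail substitutions. She masks no repeats and requires neither an internal tail nor a second polyadenylation signal.

Second, she maps longer segments, handling composites piecewise but counting each insertion once. Hits followed by poly(A), or lying with an SVA inside one TSD pair, are probably transduced copies. The origin has neither feature, and its presence in another ape supports it.

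Third, she seeks a source SVA upstream of each origin, in the references and her own insertions, confirming it by finding its TSD in the segment. A clear origin counts even without a source.

Fourth, for short segments, she aligns the entire insertion to flanked candidate parents chosen by subfamily and shared variants. She calls a transduction if the extra bases match those immediately beyond the parent's tail, starting with the parent's TSD. Unmatched segments stay unresolved.

Fifth, she groups insertions sharing a segment and checks that their origins agree.

Question 3. How far can she trust the shortest calls?

Answer. Their false-positive rate is not established. Chance predicts about N/4^k exact matches for N parents and k bases, or roughly 0.0004 for 100 parents and nine bases. A-rich sequence matches more readily, so she should set her limit using unrelated gorilla SVA flanks and present rates both including and excluding short calls.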